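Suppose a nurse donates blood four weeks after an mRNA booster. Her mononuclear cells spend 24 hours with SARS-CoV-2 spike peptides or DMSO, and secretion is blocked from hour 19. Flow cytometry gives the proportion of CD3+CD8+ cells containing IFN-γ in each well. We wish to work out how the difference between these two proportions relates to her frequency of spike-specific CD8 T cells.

Specific cells secrete IFN-γ first, triggering MAIT, γδ and NK cells, which may eventually predominate among producers. Let f be the unconventional fraction of her CD8 gate, b its induced response, and c the conventional response. DMSO induces neither, so:

Peptide − DMSO = (1 − f)c + fb.

Taking illustrative values of f = 0.08, b = 10% and c = 0.3% gives about 1.1%. Requiring CD69 retains fb, since bystanders express it.

To recover c, make f zero by removing TCRγδ+ and Vα7.2+CD161-high (MAIT) cells from CD3+ events before gating CD8. Alternatively, keep b negligible by stopping around eight hours.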